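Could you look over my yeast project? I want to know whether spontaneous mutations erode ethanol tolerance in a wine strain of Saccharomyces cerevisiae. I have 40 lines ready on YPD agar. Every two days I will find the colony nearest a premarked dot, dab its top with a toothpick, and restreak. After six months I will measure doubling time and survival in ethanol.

Replace the dab before you start. Returning to each colony's center can select slower growers that withstand stress, which could hide the very loss of tolerance you are seeking. Moving to the margin would favor fast growers instead.

Keep your dot, but scoop up the complete colony, margin included. Disperse it thoroughly in 1 mL of sterile phosphate-buffered saline and promptly streak from the tube, giving every living cell the same chance.

The evidence comes from E. coli. To learn how much position matters in yeast, carry some dabbed lines alongside and compare ethanol survival.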